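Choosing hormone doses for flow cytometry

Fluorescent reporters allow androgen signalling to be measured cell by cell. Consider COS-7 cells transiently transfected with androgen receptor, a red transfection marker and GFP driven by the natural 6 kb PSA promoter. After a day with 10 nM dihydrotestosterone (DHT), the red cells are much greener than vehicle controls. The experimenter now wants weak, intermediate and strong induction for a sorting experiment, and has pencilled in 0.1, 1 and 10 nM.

The green signal arises only after hormone binds the receptor and the receptor activates the promoter. That second event can make the response much steeper, and demand much more hormone, than DHT's tight binding implies, whichever instrument reads it. PSA can be almost silent at 1 nM, where a simple tandem-element promoter is well induced. Both lower doses could therefore resemble vehicle.

Titrate the actual construct before sorting. Use vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, with a tandem-element GFP reporter in parallel. Divide the mean green fluorescence of red cells by its vehicle value, then fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with concentration c and a freely varying slope n. Choose the three doses from this curve.

If PSA responds at 10 nM and the tandem reporter at 1 nM, flat low-dose PSA readings probably reflect the promoter. Findings differ among laboratories, so let this titration establish whether your cells show such a threshold.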